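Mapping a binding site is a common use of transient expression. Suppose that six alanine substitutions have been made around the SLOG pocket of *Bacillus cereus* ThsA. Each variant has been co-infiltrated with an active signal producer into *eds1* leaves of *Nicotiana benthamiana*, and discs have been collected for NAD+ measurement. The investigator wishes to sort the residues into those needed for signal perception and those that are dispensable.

Express every variant without the producer, and compare it with unstimulated wild type at similar protein abundance. Because the SLOG domain seems to restrain catalysis, a damaged pocket can switch the enzyme on. With producer present, such a variant resembles responsive wild type, and an important residue is scored as dispensable.

Include empty vector, inactive ThsA N112A and a constitutive NADase, then repeat the panel with active and catalytically dead producer. Begin at OD600 0.4 per construct, balanced to 0.8 with empty vector, and dilute the producer until it neither lowers NAD+ nor kills alone. Record NAD+ near 40 hours, leakage from day three and death at five to six days.

A variant that depletes more than wild type without signal is autoactive, and adding N112A should silence it. Reserve "signal-blind" for variants with neither raised basal activity nor a response to producer. Where NAD+ approaches the detection limit, reduce expression and reassess. This behaviour is established only for this enzyme and host, so other pairings need their own comparison.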